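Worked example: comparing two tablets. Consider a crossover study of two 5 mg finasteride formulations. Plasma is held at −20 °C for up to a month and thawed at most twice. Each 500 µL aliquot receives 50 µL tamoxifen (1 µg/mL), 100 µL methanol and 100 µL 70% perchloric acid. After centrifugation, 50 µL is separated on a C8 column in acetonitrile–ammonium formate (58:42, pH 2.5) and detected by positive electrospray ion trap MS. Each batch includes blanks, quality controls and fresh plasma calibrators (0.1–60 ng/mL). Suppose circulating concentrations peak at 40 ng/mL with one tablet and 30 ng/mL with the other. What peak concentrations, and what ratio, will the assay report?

The assay will report peaks of about 40 and 30 ng/mL, a ratio of about 1.33, or 0.75 for the second tablet relative to the first.

Both concentrations lie within the calibrated range. The additions dilute 500 µL of plasma to 750 µL, but the plasma calibrators receive the same treatment, so dilution, incomplete recovery and the typical effect of plasma on ionization are already built into the curve. Reading the finasteride-to-tamoxifen area ratio against it gives the original plasma concentration with no further correction.

Storage is the one step that the fresh calibrators do not share, so could the study samples lose drug in the freezer? That would require a compound prone to hydrolysis, oxidation or irreversible adsorption. Finasteride is a robust azasteroid whose lactam and hindered amide resist hydrolysis, and it has no ester, thiol or catechol group. It is far below its solubility limit here, and binding to plasma proteins limits loss to the tube walls. A month at −20 °C and two thaws should therefore change it by less than ordinary assay scatter. Samples from both tablets are also stored alike, so any small proportional loss would cancel in the ratio. Even a 5% loss would give 38 and 28.5 ng/mL, still 1.33.

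Within normal analytical error, the assay will correctly show the first tablet peaking one third higher.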